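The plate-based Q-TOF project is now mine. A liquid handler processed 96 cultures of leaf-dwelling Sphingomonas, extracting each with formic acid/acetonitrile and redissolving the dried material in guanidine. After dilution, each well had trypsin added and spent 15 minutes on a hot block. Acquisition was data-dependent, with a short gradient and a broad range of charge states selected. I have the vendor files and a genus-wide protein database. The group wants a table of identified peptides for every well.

Before queuing the plate, I should think about what 15 minutes of trypsin in guanidine produces. Long peptides with several intact cleavage sites could be the majority, whichever analyser measures them. The default of two missed cleavages would leave them unscored, and nothing in the results would show what was excluded. Allowing five could give me two to three times as many peptides, so that setting comes first.

1. I'll choose representative wells and export m/z and charge for every precursor selected for fragmentation, before any identification filter.
2. I'll compute M = z × (m/z − 1.0073) and plot the distribution. Well-digested material sits largely below 3,000 Da, so a heavy upper half would be telling. A mean charge around 3+ won't reassure me.
3. I'll build the initial search with five missed cleavages and an upper mass near 6,000 Da. Length needs to reach about 55 to 60 residues, and the charge range must cover what was acquired.
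4. I'll search those wells at two, three, four and five, holding the database, tolerances, modifications and 1% false discovery rate constant. I won't settle on three just to save time, since that could cost a third of the table. If five clearly beats four, I'll try six and upward.
5. I'll examine the gained peptides for additional internal lysines and arginines and for scores well clear of the decoys. I'll also open some large precursors' isotope envelopes to confirm their charges.
6. I'll process the whole plate at the smallest limit close to the plateau.

My expectation is borrowed from a narrow base of microwave digests, so the sweep has to confirm it for our hot block. I won't promise a matching increase in proteins. If the gain is large, I'll suggest improving the next plate's digestion. Sixty minutes at 50°C is an untested option, which I would judge with the same mass plot and sweep.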